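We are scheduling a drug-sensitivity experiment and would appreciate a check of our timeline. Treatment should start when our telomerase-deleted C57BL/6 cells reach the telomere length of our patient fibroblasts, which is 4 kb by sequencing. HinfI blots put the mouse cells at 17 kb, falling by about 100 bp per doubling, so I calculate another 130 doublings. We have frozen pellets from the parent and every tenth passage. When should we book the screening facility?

Plan provisionally for about 30 doublings, and calibrate before booking. Your patient value counts only repeats, whereas your mouse value includes roughly 10 kb of subtelomeric DNA. You therefore have approximately 7 kb of repeats, and the culture would probably be in crisis well before doubling 130. Your shortening rate stands, because the offset cancels between passages.

The waiting time is (M − S − 4)/0.1 doublings, with mean fragment length M and subtelomeric length S in kilobases. Every kilobase of error moves the date by ten doublings. Since S could be as high as 15 kb, you may already have reached the target.

1. Freeze cells now. Prepare HinfI digests from the parent, the current culture and widely spaced passages.

2. Measure the digested DNA fluorometrically and load one pulsed-field gel evenly. Repeat the late passages on a constant-field 0.7% gel, because overlooking fragments under about 5 kb would delay your date further.

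3. Probe the denatured DNA for telomeric repeats. Using background-corrected intensity ODᵢ at each size Lᵢ, obtain I = ΣODᵢ and M = I/Σ(ODᵢ/Lᵢ).

4. Regress M on I within each gel and take the zero-signal intercept as S. Confirm that the plots are linear and the gels agree, since uneven loading and interstitial repeats can shift it.

5. Record raw M and M − S, and carry the uncertainty into a booking window.

6. Before treating, compare mouse and patient metaphases by quantitative FISH on a shared slide, distinguishing them by centromere position. Their telomeres should be similarly bright.

Near the target, the uncertainty in S may rival the remaining repeats, and your patient figure may be a median rather than a mean. Confirm the match by nanopore sequencing both cultures. Attach an overhang-complementary adapter to uncut DNA and measure tracts from adapter to subtelomere. Include reads in descending length until they become shorter than the running median tract, then compare the medians and the fractions below 3 kb.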